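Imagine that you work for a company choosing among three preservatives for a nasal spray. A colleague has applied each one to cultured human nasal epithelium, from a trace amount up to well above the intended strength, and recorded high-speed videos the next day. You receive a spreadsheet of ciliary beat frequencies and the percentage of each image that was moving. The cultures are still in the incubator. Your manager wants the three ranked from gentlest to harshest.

Both columns come from flickering pixels, and flicker does not require living epithelium. Largely dead cultures can show substantial movement and plausible frequencies, perhaps from debris. Screen by moving area alone, and your harshest preservative could rank gentlest.

So test the filmed cultures for survival first. Where low resazurin viability is backed by enzyme leakage, barrier collapse or cell loss, remove the culture from both curves and count it as cytotoxic in your ranking. Half of vehicle viability is an unvalidated starting cutoff, so check it against histology.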